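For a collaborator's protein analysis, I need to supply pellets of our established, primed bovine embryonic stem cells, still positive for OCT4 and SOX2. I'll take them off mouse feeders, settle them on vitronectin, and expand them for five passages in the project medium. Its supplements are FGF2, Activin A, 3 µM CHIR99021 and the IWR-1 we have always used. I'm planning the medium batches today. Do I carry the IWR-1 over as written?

Leaving feeders is the kind of change that can make an old requirement lapse. On vitronectin with FGF2 and Activin A, cells like mine can keep growing and hold both markers for four to five passages without IWR-1. Labs have had differing results with that, so in such a medium I would check my own line by withdrawing it.

But the project medium contains 3 µM CHIR99021. Feeder-free cells still respond to this WNT activator and lose OCT4 and SOX2, and IWR-1 prevents the loss. Whatever explains their need for the inhibitor on feeders, I will be activating WNT myself at every feed. I don't need a withdrawal experiment to make this choice.

Here is how I'll do the work.

1. I'll adapt the cells to vitronectin in N2B27 supplemented with 1% low-fatty-acid bovine serum albumin, FGF2 and Activin A at 20 ng/mL each, and 2.5 µM IWR-1. Starting with the whole working system gives me a sound culture to expand.
2. Once growth is steady, I'll stain a spare well for OCT4 and SOX2, so that I know what I am starting with.
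3. I'll switch to the project medium, keeping IWR-1 at 2.5 µM as the CHIR99021 goes in. Both compounds go on the preparation checklist so that no bottle gets the activator alone.
4. I'll expand for five passages, counting at each split to catch any slowing of growth.
5. At harvest, I'll stain a sister well for both markers. That is my ordinary check that this line, in my hands, meets the collaborator's specification.

The recipe stands as written. I'll aliquot enough IWR-1 for adaptation and all five passages, and add it to every batch.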